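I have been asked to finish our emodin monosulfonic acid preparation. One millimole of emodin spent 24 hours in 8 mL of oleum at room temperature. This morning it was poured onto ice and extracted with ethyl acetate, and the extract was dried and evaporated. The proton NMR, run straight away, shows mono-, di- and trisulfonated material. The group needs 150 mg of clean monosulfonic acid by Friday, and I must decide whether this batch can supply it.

What matters is that the spectrum was run straight after workup. Sulfonation is reversible, and with the excess sulfur trioxide gone, this mixture is still changing. A column now would discard material that is about to become product.

My instinct says only the most crowded, activated position will lose its group without heat, leaving a disulfonic acid behind. But that ranks the losses without saying where they end. In acetonitrile/hexane at room temperature, both di- and trisulfonated emodin disappear in about three hours, leaving essentially one monosulfonic acid.

So I will stir the entire crude that way, without neutralizing or further drying, since leftover acid and water may drive the change. At one and three hours I will take spectra of both layers and any solid, using an internal standard to confirm real growth and watching for free emodin. Once the polysulfonated signals vanish, I will run silica with 10:1 ethyl acetate/ethanol and locate the group by 2D NMR. I can plan on roughly three quarters of theory, comfortably above 150 mg.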